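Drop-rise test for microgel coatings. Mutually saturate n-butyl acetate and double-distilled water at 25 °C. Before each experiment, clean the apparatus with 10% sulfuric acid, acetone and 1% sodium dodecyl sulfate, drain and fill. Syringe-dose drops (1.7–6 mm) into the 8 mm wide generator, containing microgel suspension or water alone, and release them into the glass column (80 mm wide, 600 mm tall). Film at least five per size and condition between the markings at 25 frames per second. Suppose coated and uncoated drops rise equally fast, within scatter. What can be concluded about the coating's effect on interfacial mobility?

What does rise speed actually respond to? At a given size it reflects buoyancy against drag, and it senses mobility because a freely moving interface allows internal circulation and lowers that drag. Once the interface is immobilised, further coating changes little. So I need the uncoated drops to be mobile to begin with.

What else could immobilise them? The last cleaning step is 1% SDS, followed by draining and filling, with no rinse. The column holds about 3 L and has about 0.15 square metres of wall. A drained film of roughly 10–20 µm would leave 15–30 mg of SDS, or around 5–10 mg/L, and the narrow generator could fare worse. That is far below the micelle concentration, but ample to retard drops, because adsorbed surfactant is swept rearwards and only a small tension gradient is needed to oppose the flow. Any dodecanol impurity adds to this, and the residue is renewed before every experiment.

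Could the filming hide a difference instead? Clean and immobilised drops of intermediate size should differ by tens of percent, and a rise lasting several seconds gives around a hundred frames. Timing is therefore adequate.

If the microgels did nothing, I'd see equal speeds. If they immobilised the interface completely while SDS did the same to the controls, I'd also see equal speeds. SDS could additionally bind to the microgels or compete with them for the interface.

I therefore can't conclude that the coating leaves mobility unchanged. Most likely, both sets of drops are already retarded by residual SDS. I'd compare the control velocities with mobile-drop and rigid-sphere predictions, especially around 2–3 mm, expecting them to lie near the rigid curve. Then I'd omit the SDS or rinse exhaustively with double-distilled water, refill with fresh saturated phases, and repeat the comparison only once uncoated drops reach clean-interface speeds.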